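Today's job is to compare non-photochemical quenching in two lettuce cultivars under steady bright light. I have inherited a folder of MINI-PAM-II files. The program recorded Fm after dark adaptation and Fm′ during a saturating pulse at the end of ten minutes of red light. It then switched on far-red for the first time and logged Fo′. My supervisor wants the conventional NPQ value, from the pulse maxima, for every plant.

Most people would reach for Fm/Fm′ − 1, and I see no reason to depart from it. Built-in far-red can boost the measuring light and lift Fo′, which would matter if I were estimating open-centre quenching from its small drop below Fo. Here, however, both maxima were recorded before the far-red came on, and Fo′ never enters the requested quantity. My inputs therefore need no far-red correction. I will calculate Fm/Fm′ − 1 for each plant, label it as quenching with centres closed, and compare the cultivars.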